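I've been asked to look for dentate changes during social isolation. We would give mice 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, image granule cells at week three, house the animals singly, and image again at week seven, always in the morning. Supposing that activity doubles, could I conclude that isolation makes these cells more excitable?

My measuring tool would sit in living cells throughout the interval that I'm attributing to housing. Anything that works inside a system can also push it, producing a change that gets credited elsewhere. Bafilomycin, used to measure cellular recycling by blocking its last step, also raises a signal that starts recycling, probably through oxidative stress.

Here the tool is GCaMP6s, which itself raises granule cell excitability. I could therefore blame loneliness for a rise that would have happened in company, so the conclusion wouldn't hold.

Heavy viral expression of slow indicators in these cells can bring on generalized seizures, usually at weeks six to eight, just when I'd look. Comparably delivered GCaMP6f rarely does, and that matters more than its weaker signal. I'll propose GCaMP6f at the lowest dose that works in a full-length pilot, with implants and 24–48 hours of video, EEG and EMG each week. Group-housed mice will be imaged at matching times after injection, and any animal that seizes will be reported and analysed separately.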